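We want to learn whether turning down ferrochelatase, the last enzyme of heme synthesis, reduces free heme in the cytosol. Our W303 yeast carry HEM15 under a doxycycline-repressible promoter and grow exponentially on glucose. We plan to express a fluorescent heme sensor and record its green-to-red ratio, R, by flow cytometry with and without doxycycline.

Empty and bound sensors both contribute to R, so occupancy is (R − R_empty)/(R_full − R_empty), with limits from heme-depleted and permeabilized, hemin-saturated cells. Occupancy cannot go below zero, so its starting value caps any observable decrease.

HAP1 largely sets that value. Defective Hap1 in S288C gives HS1-M7A its customary 20-50%. Functional Hap1 in W303 leaves much less free heme, without deficiency, so M7A usually has only a few points to lose, whereas HS1 has about seventy. Hence choose HS1. Because these W303 estimates are provisional, first measure both sensors in your untreated strain.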